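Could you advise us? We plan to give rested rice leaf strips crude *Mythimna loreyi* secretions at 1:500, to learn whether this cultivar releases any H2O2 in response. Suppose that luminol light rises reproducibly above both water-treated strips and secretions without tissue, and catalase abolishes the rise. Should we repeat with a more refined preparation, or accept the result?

You have an unpurified fluid entering a sensitive reaction, where accompanying substances can smother the signal. Sheep nasal extracts, for instance, can inhibit PCR so much that carriers of a bacterium test negative. Your secretions do suppress luminol at 1:500 and can hide a strip's burst, so a flat trace would call for dialysis at 3.5 kDa and retesting at 1:100 over several hours.

To mislead you on a yes-or-no question, though, suppression must erase the rise. In the outcome you describe, the rise survives, needs tissue and depends on peroxide. Lost light may have made it smaller, but cannot have created it. Accept the result, and report that the cultivar responds to crude secretions.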